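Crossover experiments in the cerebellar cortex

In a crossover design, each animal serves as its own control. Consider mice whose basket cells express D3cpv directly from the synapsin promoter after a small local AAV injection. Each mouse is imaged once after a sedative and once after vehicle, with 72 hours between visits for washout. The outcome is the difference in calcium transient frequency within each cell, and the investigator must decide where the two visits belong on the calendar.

The usual approach is to allow three weeks for expression, but by then the interneurons near the injection may be dead. They are bright by days 3–4 and may remain usable only until about day 6. Mannitol (15%, 30 mL/kg intraperitoneally, 15 minutes before the virus) extends this to about day 12.

The washout must therefore fit inside the cells' remaining life. Counting injection as day 0, adopt a cautious deadline of day 5 without mannitol or day 10 with it, and calculate:

Latest start = deadline − (sessions − 1) × spacing.

Without mannitol, the answer is day 2, which is too early. With it, the answer is day 7, so days 5 and 8 work. Habituate before surgery, allow three days of recovery and train head fixation on days 3–4. Counterbalance the order so that deterioration cannot pass for sedation.

These limits rest on sparse evidence and may be longer in other preparations. Take pilot stacks every two to three days from day 3, and finish two to three days before beading, swelling or cell loss begins.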